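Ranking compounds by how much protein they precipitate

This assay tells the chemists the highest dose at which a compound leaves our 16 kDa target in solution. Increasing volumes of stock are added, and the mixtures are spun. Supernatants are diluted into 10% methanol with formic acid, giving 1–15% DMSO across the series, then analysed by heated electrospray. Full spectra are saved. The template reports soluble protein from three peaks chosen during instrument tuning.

1. Reselect the peaks before calculating recovery. DMSO rises with dose here, and at about 5–15% it can shift even acid-unfolded protein to lower charge, despite its reputation for supercharging. A shift of two or three charges drains the template's peaks and imitates precipitation.
2. Spray compound-free protein at every DMSO level used, with unchanged source settings. Experience varies among laboratories, so these controls must establish whether your target shifts.
3. Calculate Σ(zI)/ΣI from each control's charges z and intensities I. A falling mean with growing low-charge peaks indicates redistribution. Near 15%, anticipate about 0.85–0.9 of the DMSO-free mean.
4. For each level, take the three adjacent states with the largest sum, located at M/z + 1.007 for average mass M. This keeps the measurement on the strongest part of the envelope.
5. Divide each sample's sum by that of its matching control, and rank compounds on these ratios. Matching prevents the solvent's effect from being blamed on the compound.
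6. Flush and repeat a DMSO-free control, because residue in the lines can distort the next series.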